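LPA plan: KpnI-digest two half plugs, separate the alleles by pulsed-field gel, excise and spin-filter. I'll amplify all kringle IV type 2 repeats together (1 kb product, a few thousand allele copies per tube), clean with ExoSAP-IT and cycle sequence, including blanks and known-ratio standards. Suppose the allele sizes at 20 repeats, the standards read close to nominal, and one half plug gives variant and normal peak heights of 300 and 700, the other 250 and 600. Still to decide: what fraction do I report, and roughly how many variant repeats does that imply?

I start with what the peaks measure: fluorescence from fragments terminating at that base, pooled across all the repeats. The variant shares are 300/1,000, or 0.300, and 250/850, or 0.294.

Could random amplification have shifted them? A few thousand alleles with 20 repeats each supply tens of thousands of templates, so I estimate sampling noise at roughly 0.2 to 0.3 percentage points. Early PCR cycles add a similarly small amount, and cycle sequencing samples vastly more molecules. One repeat is worth five points, so chance is far too small to change the count, consistent with the agreement between half plugs.

Could something else produce or distort the signal? Unequal terminator incorporation could skew both readings alike, but the near-nominal standards argue against that. With no variant present, I would expect the normal peak over a low baseline, and noise would hardly give a reproducible 30% peak while the standards read correctly.

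I would report a variant fraction of about 0.30, calculated as variant height over the summed heights and averaged across the half plugs. That implies about 6 variant repeats out of 20.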